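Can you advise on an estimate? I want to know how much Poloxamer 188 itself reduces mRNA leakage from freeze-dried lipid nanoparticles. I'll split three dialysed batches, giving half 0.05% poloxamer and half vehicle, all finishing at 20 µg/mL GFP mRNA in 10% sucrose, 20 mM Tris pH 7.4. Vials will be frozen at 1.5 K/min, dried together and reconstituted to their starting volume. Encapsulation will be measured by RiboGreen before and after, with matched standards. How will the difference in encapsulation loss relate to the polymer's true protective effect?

Let's write down what we're subtracting. For each batch, we take encapsulation before drying minus encapsulation after reconstitution, then subtract the poloxamer loss from the vehicle loss. The halves share their particles, buffer and drying run, so we need to ask whether anything besides protection could separate them.

Could the polymer change the bulk solution? At 0.05%, we have 0.5 g/L of a molecule of about 8,400 g/mol, or roughly 60 µM. Beside it sits about 290 mM sucrose, so it adds well under 0.1% to the osmolality. It is also nonionic and has essentially no means of moving 20 mM Tris. Tris does shift pH on cooling, and all the solutes concentrate as ice forms, but both arms experience that alike. We would need a contribution orders of magnitude larger for bulk conditions to explain a difference.

Could it fool the assay? A surfactant might alter RiboGreen fluorescence or let dye into the particles. Matched standards take care of the first. For the second, Poloxamer 188 is very hydrophilic, a poor lipid solubiliser, and diluted further for the reading, so it is unlikely to behave like the Triton used to measure total RNA. Provided we take the starting reading after adding it, any appreciable opening of the particles would also show up there.

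So we should expect the difference in encapsulation loss to be a fair estimate of the polymer's own protective effect, with no substantial bias in either direction. If, for illustration, vehicle falls from 95% to 75% and poloxamer from 95% to 87%, the polymer prevents 12 percentage points of loss, or 60% of the leakage. We report the mean of the three paired differences as protection against mRNA becoming dye-accessible, for this formulation and this drying and reconstitution cycle.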